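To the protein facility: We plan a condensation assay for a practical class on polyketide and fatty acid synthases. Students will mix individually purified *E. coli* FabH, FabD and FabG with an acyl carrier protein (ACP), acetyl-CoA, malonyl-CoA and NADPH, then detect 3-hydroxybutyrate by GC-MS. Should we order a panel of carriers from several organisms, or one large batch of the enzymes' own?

Thanks for the details. With any mixture of purified parts, we ask whether something that supports their interaction has been left behind. An antibody fragment that recognises two paired histones, for example, can miss either one alone. Likewise, an ACP excised from an iterative type I polyketide synthase can accept malonate yet give no product with its own active ketosynthase, possibly because it normally works tethered. Such assays warrant a free-standing carrier alongside.

That problem requires a carrier cut from a larger protein. Yours is a type II system, whose enzymes and ACP are separate in the cell, and reconstituting them is textbook biochemistry.

Order the single batch of *E. coli* holo-ACP. Run the reactions as planned, release the product with base, then acidify, extract and silylate it for comparison with a standard.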